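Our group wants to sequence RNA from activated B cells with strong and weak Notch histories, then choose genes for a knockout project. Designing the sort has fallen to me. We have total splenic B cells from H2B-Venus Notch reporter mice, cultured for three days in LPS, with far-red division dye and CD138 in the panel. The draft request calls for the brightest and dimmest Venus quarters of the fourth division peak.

A quick sort would probably give us a list of plasma cell genes mislabeled as genes repressed by Notch. Even within one division peak, Venus-low cells become more common as CD138 rises, so the dim tube would be enriched for plasmablasts. We could spend months on knockouts chosen for the wrong reason.

I will first split peak four into CD138 bins and calculate the dim fraction in each. Then I will collect bright and dim cells from matching bins.

That still leaves their ancestry uncertain. Roughly half of marginal zone cells are dim before stimulation while expressing plenty of Hes1, and they appear more primed to differentiate. I should therefore start separate cultures from follicular, bright marginal zone and dim marginal zone cells, saving some of each for Hes1 and Dtx1 measurements. Those genes have other regulators, so they offer support without proof.

The evidence behind this worry is correlative and from one mouse line, so my pilot must show how much it matters here. Until then, the tubes get labeled by fluorescence, with no claim about history.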